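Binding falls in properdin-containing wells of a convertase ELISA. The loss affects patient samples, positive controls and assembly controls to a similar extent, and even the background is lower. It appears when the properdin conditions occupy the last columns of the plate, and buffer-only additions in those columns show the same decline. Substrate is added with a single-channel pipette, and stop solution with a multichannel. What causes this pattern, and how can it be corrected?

The last columns are almost certainly getting less development time. Adding substrate well by well can take several minutes across a plate, whereas the multichannel stops it in seconds. If filling takes three minutes and you stop ten minutes after the first well, the last wells develop for only about seven. That lowers samples, controls and background together, and the same decline with buffer alone shows that properdin isn't responsible.

To correct it, give every well the same time in substrate:

- Add substrate from a reservoir with the multichannel, one column every five seconds or so, and add stop solution in the same order at the same pace.
- If you must use the single-channel pipette, start each column at a fixed interval, such as 20 seconds, and stop the columns at that same interval.
- Bring the substrate to room temperature, and aim for 15 to 20 minutes of development, diluting the conjugate if necessary, so that small delays matter less.
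- Put the conditions with and without properdin in neighboring wells, and repeat a control at both ends of the plate.

You can confirm this without using patient material. Fill a plate with one identical control, then develop the top four rows your old way and the bottom four with matched timing. A decline confined to the top half settles it. An unstopped kinetic read, at about 650 nm for TMB, is another good option because the initial slope is largely independent of start time.

If the gradient survives matched timing, look for a similar delay in the assembly or wash steps, since the convertase decays within minutes and wells left empty can dry. Then check for uneven washing or temperature by turning the plate around for those steps.

Repeat the affected properdin comparisons rather than rescaling them. Blank subtraction won't remove a proportional loss, and the gradient could have hidden a real increase in binding with properdin.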